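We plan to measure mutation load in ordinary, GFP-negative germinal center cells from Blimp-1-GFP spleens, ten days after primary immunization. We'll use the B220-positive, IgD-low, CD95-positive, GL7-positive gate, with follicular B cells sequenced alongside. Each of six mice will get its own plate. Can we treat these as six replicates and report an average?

**Best answer.** Polymerase errors are the usual concern, but your follicular cells will measure that background.

A mandatory marker can make every replicate wrong in the same way, provided that some of the intended cells lack it. That happens when people seek mutated Blimp-1-expressing cells. GL7 apparently declines as Blimp-1 rises, so they need to recover the mutated GL7-low bright cells while rejecting the mostly germline GL7-negative dim ones.

Your target, however, is the reporter-negative population. The missed bright cells aren't part of it, and the standard gate is the accepted way to collect it.

Keep your gate. Count germline mismatches at bases with quality scores of at least 30, express them as a percentage of bases assessed, and calculate one mean per mouse. Report the average and spread of those six values.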